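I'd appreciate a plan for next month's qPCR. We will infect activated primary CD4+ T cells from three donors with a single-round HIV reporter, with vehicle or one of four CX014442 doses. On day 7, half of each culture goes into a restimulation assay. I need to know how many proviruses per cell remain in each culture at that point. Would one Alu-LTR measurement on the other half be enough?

Yes, one harvest on day 7 is right. A late sample causes trouble in these cells when it is read as the amount that originally integrated. Untreated copies decline sharply after day 3 while those above the CX014442 IC50 stay level, so the drug appears to have blocked less.

You are asking how many proviruses remain when restimulation begins. Any loss or late gain during the week belongs in that answer, whatever produces it.

Split replicate cultures on day 7 and extract DNA from the halves you set aside. Run nested Alu-LTR qPCR alongside CCR5 qPCR. Include uninfected cells from each donor, and reactions without Alu primers, to estimate background, including any contribution from unintegrated DNA. Subtract that background, then divide by the number of cells, which is half the CCR5 copy number. Compare each dose with the same donor's vehicle cultures.

Report the values as proviruses per cell remaining on day 7, and go ahead with the single harvest you planned.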